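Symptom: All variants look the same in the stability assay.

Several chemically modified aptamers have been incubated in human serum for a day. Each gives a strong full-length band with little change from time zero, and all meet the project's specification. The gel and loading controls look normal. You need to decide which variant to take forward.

Extending the incubation is the usual response, but it still tests only one serum. Mild serum hides real differences, and another may shorten half-lives more than tenfold.

Screen three or more human sera, not heat-inactivated, with a chemically similar, clinically validated aptamer of matching PEG status. Run the variants alongside it in each, sampling at zero and from five minutes onward. Fit exp(−kt), then divide each half-life (0.693/k) by that serum's benchmark value. Favor variants scoring at least one in reactive serum with adequate survival elsewhere. Evidence for this threshold is limited, so retest close rankings.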